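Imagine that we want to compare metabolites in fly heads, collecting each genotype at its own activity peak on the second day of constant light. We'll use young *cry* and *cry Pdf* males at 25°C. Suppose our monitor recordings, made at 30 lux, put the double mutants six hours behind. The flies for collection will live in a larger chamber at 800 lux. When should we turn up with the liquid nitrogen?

You'll be tempted to say six hours after the controls. But that number belongs to 30 lux. In flies without CRY and PDF, the peak shifts by about half a day between dim and bright constant light, with most of the movement complete by 300 lux. We could freeze the mutants near their quietest time and call it their peak. And the controls would be almost exactly on schedule, so they wouldn't alert us.

So we build the timetable from a new recording. Run background-matched genotypes side by side at 30 lux and in the collection chamber, measuring lux and irradiance at the tubes. Use about 30 males per group, entrained for five days in 12:12 light-dark. Fit a cosine to each fly's second day of constant light, and plot the peaks around a circle. If they scatter, that group has no peak to sample. If they cluster, take the circular mean.

Then collect each genotype at the time measured under its own collection lighting, and write that intensity on the samples.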